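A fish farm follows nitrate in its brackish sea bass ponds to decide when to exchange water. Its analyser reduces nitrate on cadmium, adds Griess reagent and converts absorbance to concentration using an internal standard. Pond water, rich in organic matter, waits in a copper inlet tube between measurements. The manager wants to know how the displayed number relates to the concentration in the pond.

Measure the same fresh pond water through the copper tube and through an all-plastic inlet, with the normal waiting time. The need for this follows from how the colour arises.

Nitrate at concentration C becomes nitrite, then a diazonium intermediate, then dye, giving blank-corrected absorbance A = kC. The internal standard fixes k.

Leached copper, apparently held as Cu(I) by thiols and chloride, is thought to destroy some of the intermediate. If a fraction f survives, A = kfC, and the display shows fC. Clean standards have f near 1, so they cannot expose the loss.

The plastic inlet gives C. Dividing the paired readings therefore isolates f:

Percentage bias = 100 × (f − 1) = 100 × (copper/plastic − 1).

Losses in estuarine water can run from a fifth to nine-tenths, but these ponds need their own check. Replicate the pairs across the farm's salinities and compare the bias with their scatter. Because f tends to fall as salinity rises, no single factor corrects it. Keep the plastic inlet and control fouling with regular filter changes.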